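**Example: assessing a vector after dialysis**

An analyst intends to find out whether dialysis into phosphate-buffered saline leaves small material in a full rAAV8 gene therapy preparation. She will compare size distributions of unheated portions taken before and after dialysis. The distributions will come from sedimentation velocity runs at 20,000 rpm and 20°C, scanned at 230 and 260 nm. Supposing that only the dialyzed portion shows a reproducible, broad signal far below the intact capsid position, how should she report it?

She should report smaller material in the dialyzed portion.

Broad signals deserve suspicion in mass photometry, where unheated full rAAV8 on bare glass gives counts below 2 MDa without any fragments detectable by ultracentrifugation. Those counts track capsids detaching from the surface.

Her distributions, however, describe absorbing material sedimenting through solution. No landings or detachments are counted, so that problem cannot arise. She should integrate the slow region as usual and state its share of the total signal at each wavelength.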